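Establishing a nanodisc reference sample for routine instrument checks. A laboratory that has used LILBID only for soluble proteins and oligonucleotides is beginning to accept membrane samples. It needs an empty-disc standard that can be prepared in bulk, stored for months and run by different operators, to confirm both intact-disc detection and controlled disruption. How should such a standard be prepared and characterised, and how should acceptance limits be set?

I would use one large batch of MSP1D1 and DMPC discs.

1. Mix about 80 lipids per scaffold in cholate, remove detergent with Bio-Beads near 24 °C, and collect the central size exclusion fractions.
2. Confirm homogeneity by light scattering, scaffold mass by LC-MS and lipid content by phosphate assay.
3. Flash-freeze single-use aliquots with 10% sucrose and store at −80 °C. Desalt twice into ammonium acetate before running at about 10 micromolar.
4. Fix two laser settings, recording intact-disc centroid, width and signal-to-noise at the lower, and scaffold mass and released fraction at the higher.
5. Collect about twenty runs across operators and days, setting warnings at two standard deviations and action limits at three.

Recheck size exclusion quarterly, and run a soluble standard alongside to distinguish sample ageing from instrument drift.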